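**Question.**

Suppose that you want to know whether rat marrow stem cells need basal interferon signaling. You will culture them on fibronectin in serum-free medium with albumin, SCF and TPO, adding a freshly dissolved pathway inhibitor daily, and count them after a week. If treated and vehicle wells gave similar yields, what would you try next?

**Model answer.** Decay of the inhibitor over the week is an unlikely explanation, because it is supplied fresh daily. More troubling is that we disable one input and observe only the end product. Whenever something else can deliver that product, the disabled input seems unimportant. A lamin protein that assembles badly, for example, still reaches the nuclear rim because a lipid anchor holds it there.

Here, cytokines from differentiating cells could be the anchor, maintaining yield and leading us to dismiss a real requirement.

Albumin-containing medium encourages such differentiation and cytokine release in mouse cultures, where it can hide interferon-linked dependence despite dose increases. The cytokines probably compensate, though drug binding by albumin is not excluded. Rat cells need their own test, so I would change the medium before the dose. I would run vehicle and inhibitor in both the original medium and an albumin-free one with 0.1% polyvinyl alcohol, checking that the latter supports rat cells and keeps cytokines low. A larger proportional loss of stem cells there, confirmed with a second inhibitor, would indicate masking.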